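# Tetrahymena heterochromatin bodies stain poorly with DAPI but intensely with an anti-DNA antibody

When imaging DNA elimination in *Tetrahymena thermophila*, you might expect heterochromatin to be DAPI-bright and read a dim spot as DNA that is sparse or already gone. However, in wild-type cells fixed 14–16 hours after mixing starved mating types, the heterochromatin bodies of new macronuclei, marked by the HP1-like protein Pdd1p, stain poorly with DAPI even though they contain DNA. They stain intensely with an anti-DNA antibody, and fluorescence in situ hybridization (FISH) places the eliminated element Tlr1 inside them at 14 hours.

A possible but unproven explanation is that their DNA is concentrated yet binds DAPI poorly, although the antibody might instead over-report DNA that is cut or exposed during elimination. What would weaken DAPI binding is unknown, so don't assume that AT preference is responsible or that propidium iodide or Hoechst avoids the problem.

## What to do

1. Fix cells about 14 hours after mixing, and identify the bodies as discrete Pdd1p foci. Expect most exconjugants to have lost Pdd1p staining by 15 hours, although some bodies remain at 16 hours.

2. Stain with an anti-DNA antibody rather than DAPI alone. It gives a strong signal in bodies that look depleted with DAPI. Report this as relative staining, since neither label is established as a measure of DNA concentration here.

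3. Check the signal with one DNase-treated slide and one lacking the anti-DNA antibody. Both should lose it, so resolve any remaining signal before attributing it to DNA.

4. For supporting evidence, hybridizing with a Cy3-labeled Tlr1 probe and then immunostaining for Pdd1p works. Tlr1 gathers into foci at 12–14 hours and disappears at about 16 hours. Colocalization shows that this element is present, but it does not measure total DNA or show whether excision has occurred.

## How far this applies

The mismatch isn't established for newly formed bodies at 12 hours, cells with blocked excision, other fixation conditions, every anti-DNA antibody or other organisms. For a similar DAPI-dim compartment, start with an anti-DNA antibody before trusting the dimness. The usual reading of DAPI still holds for mouse chromocenters, which are bright, and for nucleoli, which really are DNA-poor.

When a Pdd1p-positive body looks dim with DAPI, do not score it as having lost its DNA on that basis. Stain it with an anti-DNA antibody first.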